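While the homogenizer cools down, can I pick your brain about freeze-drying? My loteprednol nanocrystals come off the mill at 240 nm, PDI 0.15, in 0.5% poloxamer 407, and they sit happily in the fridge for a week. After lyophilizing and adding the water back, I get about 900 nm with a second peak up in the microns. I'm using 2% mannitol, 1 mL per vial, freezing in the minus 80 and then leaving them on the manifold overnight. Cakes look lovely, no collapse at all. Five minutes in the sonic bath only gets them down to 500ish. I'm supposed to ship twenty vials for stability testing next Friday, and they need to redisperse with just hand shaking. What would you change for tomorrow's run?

Replace the mannitol with trehalose. Mannitol crystallizes during freezing, giving a lovely cake while crowding your particles together, whereas trehalose stays glassy and keeps them apart.

Tomorrow I'd compare 5% trehalose, 10% trehalose (my bet), and 10% with 1% PVP K30 in case the poloxamer needs help. Add these after milling. Snap freeze in liquid nitrogen, using vials that tolerate it, because slow freezing encourages aggregation. Keep the fill about 5 mm deep or less.

Thaw one vial of each without drying and size it. Growth there means you need more sugar or stabilizer, while growth only after lyophilization points to drying.

The catch is that trehalose collapses near minus 30°C. Load the vials straight from freezing, keep the vacuum below about 100 mTorr and allow 36 to 48 hours. If you can borrow a shelf dryer, dry at minus 35°C until the ice is gone, then finish at 20°C. If the cakes collapse on the manifold, halve the fill and insulate the flask.

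Judge them after 30 seconds of hand shaking, aiming for under 300 nm with no micron peak. Material permitting, dry 25 vials of each so the winner can ship, and stopper promptly because the cakes absorb moisture. If none passes, you have time to try 2% poloxamer with trehalose before Friday.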